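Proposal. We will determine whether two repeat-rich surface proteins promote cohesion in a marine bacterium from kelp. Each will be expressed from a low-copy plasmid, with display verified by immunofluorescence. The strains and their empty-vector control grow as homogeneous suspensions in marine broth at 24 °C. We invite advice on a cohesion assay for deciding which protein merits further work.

Review. Since a negative will end work on a protein, consider what else must happen for your assay to turn positive. Every additional requirement filters out some real activity. Plant biologists can lose lines rich in a membrane lipid because their fluorescent sensor fails to move to it, for reasons still unresolved.

The customary choices here filter too. Settling requires chance encounters to yield large clumps, of which your cultures show no sign, and crystal violet requires adhesion to a surface. Either could make you abandon a functional protein.

Please measure pellet dispersal, because proteins silent in both assays can still restrain cells that have been forced together. Begin with 5 mL at OD600 0.5, centrifuged at 3,200 × g for five minutes at 4 °C. With pellet and supernatant untouched, roll at 33 rpm at room temperature and follow the upper liquid's OD for two hours. Pilot the settings so that the control disperses gradually, and retain any protein that lowers the area under the curve across at least three independent experiments.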